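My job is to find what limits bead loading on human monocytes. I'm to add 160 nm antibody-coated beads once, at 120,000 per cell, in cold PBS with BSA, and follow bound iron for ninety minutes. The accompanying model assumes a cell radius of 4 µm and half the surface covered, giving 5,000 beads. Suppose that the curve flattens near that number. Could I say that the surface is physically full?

I'd be identifying the limiting partner from where a closed reaction stops. Yet a reaction also stops when the effective portion of its supply is gone, however much ineffective material is left. Agreement with an adjustable estimate doesn't tell me which happened.

My beads probably differ in antibody number and orientation, so I could run out of good ones with about 96% of the total still floating. And the model is loose: a 5 µm radius with close packing gives about 14,000. I could announce crowding on a cell with room for twice the load.

A first plateau in this system can be only half of capacity, so I need to see whether the cells will accept new beads. I'll take parallel samples, each a million cells in 100 µL, through one to five 30-minute rounds at 4°C. After each round I'll spin at 300 × g for 10 minutes and replace the suspension. Antigen-negative cells will go through too, as will a single incubation matched for total dose and time. I'll label the first value an apparent plateau at that dose, and reserve "capacity" for the level that fresh beads can't raise.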